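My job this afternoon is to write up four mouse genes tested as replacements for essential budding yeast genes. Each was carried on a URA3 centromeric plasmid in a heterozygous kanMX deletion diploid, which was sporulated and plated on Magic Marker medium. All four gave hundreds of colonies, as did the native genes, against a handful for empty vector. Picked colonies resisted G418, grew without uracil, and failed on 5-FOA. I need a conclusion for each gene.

I would reach for the dissection needle if any construct looked ambiguous or resembled empty vector, because these plates can miss real rescue, including partial rescue. Here every construct gave a clear excess, and the 5-FOA results show that the cells need their plasmids. There is no negative to be wrong about. I will report that all four complement, based on plating and plasmid dependence. Experience with this assay varies among labs and its false-positive rate is poorly known, so I will check each entry against its own control plates as I write.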